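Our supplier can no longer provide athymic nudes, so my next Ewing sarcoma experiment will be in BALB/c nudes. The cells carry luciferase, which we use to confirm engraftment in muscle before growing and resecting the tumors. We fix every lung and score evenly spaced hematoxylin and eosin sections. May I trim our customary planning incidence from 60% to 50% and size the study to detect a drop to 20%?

Go ahead with that modest discount, and plan on 39 evaluable mice per arm. This gives about 80% power at two-sided 5% significance for 50% versus 20%. Enroll a few more to cover animals lost before lung collection.

Discounting an old rate fails when the rate counts luminescent lungs. A different host can keep deposits so small that almost none are detected, even though about as many mice have them. You use luciferase only to confirm engraftment, and your lung scores come from sections of every animal. The camera's detection limit therefore enters neither your planning figure nor your endpoint.

Resect at your customary volume and have the slides read blind. Record incidence, number of foci and lesion size separately. As usual, confirm doubtful foci with a human tumor marker and cut further levels from negative lungs, sampling more densely if new foci appear.

Similar incidence across strains rests on limited evidence, and other groups' experience varies. Treat 50% as provisional, and check it against your untreated mice.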